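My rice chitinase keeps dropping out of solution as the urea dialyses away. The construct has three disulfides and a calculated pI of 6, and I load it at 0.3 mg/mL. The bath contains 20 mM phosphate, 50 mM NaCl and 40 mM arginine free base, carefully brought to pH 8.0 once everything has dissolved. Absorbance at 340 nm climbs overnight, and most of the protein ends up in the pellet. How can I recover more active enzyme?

Your careful pH correction may be undoing the arginine's protection. Without acid, that bath would reach approximately pH 10–10.5, where folding chains may repel each other more strongly.

Next time, put the arginine into phosphate already at 8.0 and add no acid afterwards. Run a small bag in it beside one in a portion titrated back to 8.0. Assay both supernatants at the same pH, and scale up the one with more total activity. Evidence for this effect is narrow, so let that comparison decide. Use freshly made urea and keep the alkaline stage cold and short.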